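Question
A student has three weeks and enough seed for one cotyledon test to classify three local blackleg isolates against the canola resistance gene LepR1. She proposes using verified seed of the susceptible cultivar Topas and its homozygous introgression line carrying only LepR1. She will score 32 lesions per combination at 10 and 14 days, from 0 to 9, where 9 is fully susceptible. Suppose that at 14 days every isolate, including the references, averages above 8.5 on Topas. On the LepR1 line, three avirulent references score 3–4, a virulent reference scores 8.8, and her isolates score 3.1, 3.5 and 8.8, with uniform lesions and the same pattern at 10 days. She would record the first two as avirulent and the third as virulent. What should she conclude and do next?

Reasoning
Her reading depends on the difference between the two hosts being due to LepR1, so it is worth asking what else could produce those scores.

The first two isolates might simply be weak, or their inoculum poor. However, both average above 8.5 on Topas, so they can cause full disease. Scores near the top of the scale could hide modest differences in aggressiveness, but these would hardly explain a fall of more than five points that lands precisely among the avirulent references.

An introgression line also brings some donor DNA along with its named gene, which might make it generally harder to infect. Yet the virulent reference and her third isolate both reach 8.8 on it, which argues strongly against any substantial general resistance. A second, isolate-specific resistance gene could mimic LepR1, but the seed is verified, the line is stated to carry only LepR1, and all four references behave as expected. Nothing supports that explanation.

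Could scores of 3.1 and 3.5 be too high to call avirulent? Resistance need not mean an absence of lesions, and the known avirulent isolates show that 3–4 is what this gene gives in this background under her conditions. Slowly developing susceptibility is also a poor fit, since the pattern holds at both dates and the susceptible combinations are already near the maximum. Uniform lesions make it unlikely that the averages conceal a mixture of resistant and susceptible reactions. Nor can the third isolate's score be blamed on conditions disabling the resistance, because it worked against the references in the same test.

That leaves the fact that this is a single run, and that lesions on one seedling are not independent. This would matter for a borderline difference, but her groups are widely separated and each matches its references.

She can confidently record the first two isolates as avirulent and the third as virulent on LepR1. No additional test is needed for that cotyledon classification, and she should use the remaining time to write it up.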